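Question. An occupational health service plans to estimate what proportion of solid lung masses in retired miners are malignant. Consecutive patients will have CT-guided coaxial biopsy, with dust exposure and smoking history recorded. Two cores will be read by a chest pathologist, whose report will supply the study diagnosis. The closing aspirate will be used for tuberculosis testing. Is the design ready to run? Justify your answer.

Model answer. The design treats a negative result from one sampling method as absence of disease, while a second sample goes unexamined for that disease. Whatever the first method misses is then counted as unaffected. Recruiting more people cannot correct this, but a second method with different failures can reduce it, even if it performs worse alone.

Here the cores will miss some cancers, and the aspirates that could reveal a share of them will be used up in microbiology. The malignant proportion will be underestimated, and some tumors may be attributed to dust or infection. Cores miss something over a tenth of cancers, and adding aspirate examination roughly halves that. These sizes come from limited retrospective evidence, and the reason for the differing misses is unknown.

The design needs a cell block before it runs. After coring, the operator should attach a 10 mL syringe to the introducer and aspirate before withdrawal. Sterile portions go for culture and PCR, and the remainder goes into formalin for embedding, regardless of how the cores look. A mass is malignant if either specimen shows cancer. Since both can miss, the remaining masses should be classified by surgery, repeat biopsy or about two years of follow-up, including suspicious ones with positive cultures.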